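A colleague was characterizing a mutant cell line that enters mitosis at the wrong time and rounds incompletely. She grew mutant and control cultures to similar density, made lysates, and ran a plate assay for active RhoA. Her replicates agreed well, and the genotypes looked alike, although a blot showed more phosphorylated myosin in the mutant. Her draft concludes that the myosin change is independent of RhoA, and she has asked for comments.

Assaying freely growing cultures is customary, but it averages over the cell cycle and can conceal a change restricted to one phase. Loss of Rac1, for example, can elevate RhoA just before mitosis. Good replication does not undo that dilution, so her conclusion is premature.

She should repeat the assay with a vehicle-treated culture, a double thymidine G1/S fraction and, most importantly, a G2 fraction for each genotype. About 9 µM RO-3306 for 16–20 hours is a starting point for G2, shortened as far as comparable DNA profiles allow. Those cells must be lysed as the block ends, because a line that mistimes mitosis will drift away from its control after washout.

She should compare equal protein within each condition in three or more independent experiments, and blot the same fractions for total RhoA and phosphorylated and total myosin light chain. High cyclin B1 with low phospho-histone H3 supports a G2 identity.

Her mutant could differ in another phase. For now, the draft can say only that no difference was detected in asynchronous cultures.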